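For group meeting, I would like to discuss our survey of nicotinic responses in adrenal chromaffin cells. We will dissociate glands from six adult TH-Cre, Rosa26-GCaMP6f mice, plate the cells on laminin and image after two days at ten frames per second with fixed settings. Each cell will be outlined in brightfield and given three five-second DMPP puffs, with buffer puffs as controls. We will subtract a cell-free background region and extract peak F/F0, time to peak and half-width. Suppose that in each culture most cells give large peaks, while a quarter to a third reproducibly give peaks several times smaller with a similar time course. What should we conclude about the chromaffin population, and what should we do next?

It is tempting to call these two chromaffin types, especially as a quarter to a third is a plausible share for noradrenergic cells. Uneven puff delivery seems an unlikely cause, since a much lower dose should often alter the rise as well. Desensitization would show as decline across the three puffs, and the buffer controls cover mechanical responses.

But what does F/F0 mean in these cells? Outlining in brightfield and subtracting empty background works well with a loaded dye, when every cell contains indicator and that indicator dominates resting fluorescence. We have GCaMP6f only where Cre has acted, and it is dim at rest. Dissociated glands can also contribute autofluorescent cortical cells, and some chromaffin cells may have escaped recombination. A cell without indicator should be flat, but light scattered from a bright neighbour could give it a small, reproducible response with just the same time course. Buffer puffs would not expose that.

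Even in a true expressing cell, autofluorescence survives our background subtraction and inflates F0, as would raised resting calcium after dissociation. Either could shrink the ratio with little change in shape. Six mice would reproduce these effects as faithfully as they would a real subtype. We cannot yet say which is likelier, although small responses in well-isolated cells would largely dispose of scattered light.

For now, then, we should report two classes of optical response without claiming two classes of nicotinic sensitivity. We will first go back to the movies and compare raw F0, absolute change and distance to the nearest strong responder, checking whether the small signal fills the cell or fades in from one edge. In the next cultures, we will finish with ionomycin in high calcium to identify cells with their own indicator and scale each DMPP response to that cell's range. If isolated, expressing cells with ordinary baselines still respond weakly, we have heterogeneity worth pursuing.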